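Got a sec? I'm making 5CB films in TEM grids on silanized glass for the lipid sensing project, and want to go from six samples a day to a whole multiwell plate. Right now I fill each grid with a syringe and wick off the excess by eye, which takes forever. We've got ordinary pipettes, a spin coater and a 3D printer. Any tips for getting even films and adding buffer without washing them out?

I'd dispense a small, fixed amount of 5CB into each grid and let capillarity level it, so the grid sets the thickness. Skip the spin coater, which tends to shift grids and leave 5CB on top. Try this on one row first.

1. Silanize one plate-sized sheet of glass with your usual method, and seal it to a bottomless 96-well plate, ideally an adhesive-backed one. Filling the grids before attaching the wells gives you easier access.

2. Print a jig to position the grids, and use flat ones from a single batch, since bent grids let water underneath. Keep printed parts out of the liquid, because leachates can mimic lipids.

3. A 3 mm grid about 20 µm thick holds only around 0.1 µL, too little for ordinary pipettes. Try 1 µL of 10% 5CB by volume in heptane, warming gently if needed to dissolve it, and let it evaporate fully. Test a few doses, and keep solvent and 5CB off polystyrene.

4. Warm to about 40 °C for a few minutes, then cool. Between crossed polarizers, good films look uniformly dark in air.

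5. Add 100 to 150 µL of room-temperature buffer down the wall with a multichannel pipette, in one slow, continuous motion. Reverse pipetting avoids the final bubble, and a printed guide keeps tips off the grids.

6. Never drain the wells, because a passing meniscus strips films. Add lipid as a concentrate or exchange half the volume at a time, and keep a lid on.

Image every well before adding lipid. Films should turn bright under clean buffer, with similar colours indicating similar thickness. Wells that stay dark suggest surfactant contamination or lost 5CB, while films that lift suggest poor silanization. Include buffer-only and known-lipid controls on each plate.

If solvent dosing leaves patchy films or changes the response compared with your handmade samples, dispense neat 5CB from a 0.5 or 1 µL syringe, touching any domed grids with a capillary.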